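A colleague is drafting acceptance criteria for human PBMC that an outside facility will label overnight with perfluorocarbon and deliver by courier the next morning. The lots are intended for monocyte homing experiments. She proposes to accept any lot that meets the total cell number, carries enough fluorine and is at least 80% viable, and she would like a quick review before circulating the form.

A viability percentage pools all harvested cells, most of them lymphocytes. It stays about level even under a labeling and shipping protocol that cuts the CD11b+CD14+ fraction to roughly a tenth of the unlabeled value. Her supplier's process may do likewise. She should request an unlabeled culture from each donor, handled and shipped identically, and obtain bead counts of live monocytes in both, gating on CD45, CD11b, HLA-DR and CD64 without requiring CD14. Meanwhile, she should anticipate 5–12% of the control's CD11b+CD14+ frequency. I would approve the form once it includes a minimum monocyte count on receipt.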